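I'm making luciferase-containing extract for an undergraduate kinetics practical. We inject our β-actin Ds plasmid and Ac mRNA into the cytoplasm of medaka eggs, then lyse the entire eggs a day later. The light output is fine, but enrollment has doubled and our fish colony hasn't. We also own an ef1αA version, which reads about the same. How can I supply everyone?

Change both plasmid and injection site. Send 2–4 nL of the ef1αA version (10 ng/µL, plus 100 ng/µL Ac mRNA) into the yolk of one-cell eggs, and lyse them whole after a day at 28°C. Your promoters match in cytoplasm, but only ef1αA improves in yolk, by about 3.5-fold. Aiming at the cell favors the embryo, whereas your extract also collects protein made outside it. Even with slightly poorer survival, expect around triple the activity per injected egg. That estimate is thinly supported, so compare both sites in your strain before term.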